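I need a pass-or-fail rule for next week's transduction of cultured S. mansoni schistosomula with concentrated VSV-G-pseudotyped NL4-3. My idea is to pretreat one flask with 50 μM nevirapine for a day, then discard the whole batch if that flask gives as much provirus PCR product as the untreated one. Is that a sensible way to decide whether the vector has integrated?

That rule would discard good batches. Nevirapine does not detectably reduce this signal in whole larvae, even when the drug-free ones carry integrations.

Give your control flask an equal dose of the same DNase-treated vector, heated for two hours at 65°C. At 24–48 hours, its vector cDNA should be close to background. Because heat sensitivity alone does not prove insertion, also sequence vector–host junctions from the active flask, looking for integrase's signature: the long terminal repeat's last CA joined directly to worm DNA. Pass batches that meet both tests.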